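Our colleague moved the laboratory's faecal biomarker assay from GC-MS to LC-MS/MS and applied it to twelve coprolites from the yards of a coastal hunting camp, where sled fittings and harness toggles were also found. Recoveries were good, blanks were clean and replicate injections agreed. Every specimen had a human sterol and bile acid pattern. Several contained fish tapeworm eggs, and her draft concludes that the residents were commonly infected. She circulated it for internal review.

Sequence host DNA from all twelve before assigning these worms to the residents. The harness gear implies dogs, which also acquire fish tapeworm, and coprolites with human lipids can contain mostly dog rather than human DNA. A better spectrometer measures the same compounds and inherits the same ambiguity. How often this happens, and why, is not established.

Shotgun sequence an extract of about 0.25 g from each core to roughly 2–4 million reads. Classify deduplicated reads of at least 24 bases by lowest common ancestor, using a broad database with dog, human and livestock genomes. Give both host counts and dog/(dog + human). As no cutoff has been validated, judge this against blanks, yard sediment and coprolites of secure origin. Confirm short fragments and terminal C-to-T changes, and weigh dog meat and contamination as sources.

The revised draft should count only specimens where both methods indicate a person. Describe dog-dominated ones as conflicting and possibly canine, and DNA failures as unconfirmed. For now, the eggs establish only that the tapeworm occurred at the camp.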